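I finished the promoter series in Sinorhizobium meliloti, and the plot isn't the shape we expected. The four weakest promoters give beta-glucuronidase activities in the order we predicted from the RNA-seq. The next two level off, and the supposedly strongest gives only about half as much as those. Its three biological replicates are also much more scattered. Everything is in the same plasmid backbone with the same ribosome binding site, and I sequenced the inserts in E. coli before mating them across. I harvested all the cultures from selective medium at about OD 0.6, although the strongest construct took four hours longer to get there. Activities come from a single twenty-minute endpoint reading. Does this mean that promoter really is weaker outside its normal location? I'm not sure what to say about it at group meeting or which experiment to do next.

Probably not. The slow growth and scatter suggest that high expression burdens the cells, selecting for mutants or lower plasmid copy number. Separately, the plateau could be assay saturation.

First, rerun the top three at 1:5 and 1:25 dilutions, reading every minute or two. If initial rates separate them, the endpoint was saturating. Also streak the strongest construct's cultures on selective X-Gluc plates. Mixed blue and white colonies would indicate instability, so sequence plasmid from those, since your sequencing preceded the mating. If it is burden, use fresh transconjugants and move the series to a weaker ribosome binding site or a single chromosomal copy.

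At group meeting, say that four promoters rank as predicted, while the top three remain unresolved pending checks on assay linearity and plasmid stability.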